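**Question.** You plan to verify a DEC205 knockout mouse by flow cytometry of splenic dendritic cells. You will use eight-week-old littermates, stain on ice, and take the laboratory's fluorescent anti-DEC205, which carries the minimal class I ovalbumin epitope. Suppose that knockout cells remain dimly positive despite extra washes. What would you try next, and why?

**Model answer.** The probe carries a passenger, and passengers can form contacts that are then attributed to their carrier. For example, the fluorescent tag mCherry can make a bacterial protein fragment seem able to localize unaided, probably by pairing copies together.

Here the passenger is the epitope. Its contribution would inflate apparent receptor levels, making a complete knockout look leaky.

This minimal peptide binds dendritic cells without DEC205, even on ice, so neither deleting nor blocking the receptor removes all staining. I would restain with peptide-free anti-DEC205, which should leave true knockout cells at background. I would also add 15 µM free peptide 15 minutes before the conjugate, expecting the dim signal largely to disappear. If later work needs attached antigen, I would use a genetic full-length fusion.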